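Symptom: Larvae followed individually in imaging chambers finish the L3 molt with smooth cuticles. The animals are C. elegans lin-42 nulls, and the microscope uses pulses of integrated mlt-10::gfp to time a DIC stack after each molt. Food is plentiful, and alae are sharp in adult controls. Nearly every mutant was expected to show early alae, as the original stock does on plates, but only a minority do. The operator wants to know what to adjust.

Test the reporter before changing the instrument. Multicopy mlt-10::gfp can itself remove precocious alae from most lin-42 nulls, so the original stock's penetrance does not carry over. Grow marked and unmarked mutants under identical conditions and score about 20 of each by DIC at the L3 molt. Compare any alae and complete alae with Fisher's exact test. If only the marked strain scores low, measure alae in unmarked animals. Avoid substituting scm::gfp, which nearly erases the phenotype. The elt-5::his-24::mCherry marker appears to spare it, but check any replacement in the same way.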